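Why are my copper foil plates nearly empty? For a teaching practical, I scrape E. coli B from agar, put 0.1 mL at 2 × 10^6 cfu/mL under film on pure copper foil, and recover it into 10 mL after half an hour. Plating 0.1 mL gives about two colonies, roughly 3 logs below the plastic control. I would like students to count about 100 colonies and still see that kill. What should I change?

Your colonies are what remains after two losses: copper spares about one cell in a thousand, and you plate a hundredth of those. On copper metal, that surviving fraction tends to change little between 10^5 and 10^9 cfu/mL, so use fifty times more cells.

With R = log10(control count / copper count), colonies = density × film volume × 10^(−R) × fraction plated. At 10^8 cfu/mL, that is 10^8 × 0.1 × 0.001 × 0.01 = 100.

A binding calculation might suggest that so many cells would mop up the copper, but it treats the foil as a fixed dose and can badly underestimate killing.

Above all, keep scraping cells from agar, since liquid cultures are harder to kill. Suspend them in 1/500 nutrient broth and keep your half hour, as shortening it would reduce the kill.

The evidence is modest and labs don't all agree, so rehearse first. Run 2 × 10^6, 10^7 and 10^8 cfu/mL together from three independent cultures, plating more of the dilute samples. Regress R on log10 density and check that the slope's confidence interval excludes a change that would spoil the demonstration.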